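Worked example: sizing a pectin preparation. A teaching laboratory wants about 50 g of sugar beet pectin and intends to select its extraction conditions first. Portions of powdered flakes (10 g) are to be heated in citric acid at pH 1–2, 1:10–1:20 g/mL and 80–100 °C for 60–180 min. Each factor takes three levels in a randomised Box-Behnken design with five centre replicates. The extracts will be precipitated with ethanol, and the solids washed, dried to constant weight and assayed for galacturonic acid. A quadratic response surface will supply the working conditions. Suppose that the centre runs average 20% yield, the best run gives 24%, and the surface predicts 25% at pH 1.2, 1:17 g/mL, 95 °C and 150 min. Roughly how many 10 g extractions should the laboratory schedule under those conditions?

Let's put the arithmetic up first. At 25% yield, each 10 g portion gives us 2.5 g, so 50 g takes 20 extractions. At the best observed yield of 24% we need 21, and at the centre yield of 20% we need 25. Now we ask whether anything makes those yields misleading.

Could the surface be overpromising? A fitted optimum tends to be a little optimistic, and hot acid eventually breaks pectin into fragments that ethanol fails to precipitate. But all four settings lie inside the tested ranges, and the prediction is only one point above something we have already measured. We are also keeping the same 10 g scale, so heating and filtration should behave as before. A shortfall of one or two points costs us just one or two more extractions.

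Could we be weighing something besides pectin? Reaching pH 1.2 takes a lot of citric acid, and any left in the precipitate would count as yield. However, citric acid dissolves well in aqueous ethanol, and we are washing the solids, drying to constant weight and checking galacturonic acid. Carryover would have to make up about a tenth of the mass to cost us two runs, and thorough washing should keep it below that. Some neutral sugars and protein will remain, as is normal for beet pectin. Our target is 50 g of that preparation, and a yield in the low to mid twenties is reasonable for beet pulp under strong extraction conditions.

So we need about 20 to 21 extractions, and we should schedule 22 to leave a little margin. That takes 220 g of flakes and about 3.7 L of acid solution, and should give roughly 53–55 g. We can weigh the first few dried batches and drop the spare runs if the yield holds.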